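When does a handle become part of the experiment? Think of chemists who identify a compound's RNA targets by crosslinking with light. If their probe already carries its capture tag, unrelated RNAs can swamp the real target, probably because the tag or linker clings to them. They do better to attach it afterwards.

Or think of enzymes that close peptides into rings. A FLAG-tagged peptide suits one enzyme system, yet stays open with another, even when given the right recognition sequence. Exchange FLAG for the less charged HA tag and rings form, so charge is possibly responsible. In each field, something added for convenience affects the outcome.

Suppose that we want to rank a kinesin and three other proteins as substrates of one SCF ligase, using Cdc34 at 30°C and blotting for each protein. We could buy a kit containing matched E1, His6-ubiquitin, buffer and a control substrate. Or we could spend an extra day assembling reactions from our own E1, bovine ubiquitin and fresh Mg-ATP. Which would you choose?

Look at which route leaves a handle on a molecule while it reacts. Extra residues bring new surfaces, and each partner may tolerate them differently. The kit's ubiquitin is like the tagged probe or peptide, with our four substrates as its partners. The peptide is the closer match, since our danger is missing activity and calling a good substrate poor.

His6-ubiquitin can leave a kinesin weakly modified while another substrate of the same ligase is unaffected, so the kit's control could work beautifully beside a false ranking. Could we just swap tags, as with the peptide? Flag-ubiquitin works for that kinesin, but the evidence is too thin to clear it for other substrates. Take the second route, whose ubiquitin is untagged. Use it at 75 µM with 0.2 µM substrate, rank by initial ligase-dependent conversion, and repeat any weak kit result this way before believing it.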